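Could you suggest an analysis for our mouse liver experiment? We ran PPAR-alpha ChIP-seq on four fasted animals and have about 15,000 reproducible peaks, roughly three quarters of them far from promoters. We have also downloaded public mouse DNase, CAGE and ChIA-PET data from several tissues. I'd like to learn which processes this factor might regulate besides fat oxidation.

The standard route gives each peak to its closest gene, which overlooks targets lying beyond another gene. Your downloads can recover some of these, but they will leave many peaks unlinked. Keep those peaks, because discarding them costs the sensitivity you hoped to gain.

1. Give peaks within 5 kb of a transcription start to the closest gene.
2. Combine DNase sites and CAGE enhancers from all tissues, subtracting promoter windows. Retain their native edges, as stretching them to 1 kb tends to worsen results.
3. Connect these enhancers to all genes supported by direct ChIA-PET contacts or correlated CAGE or DNase activity.
4. Most importantly, send every leftover peak to the closest start site.
5. Run an enrichment test that corrects for assigned sequence length, such as Poly-Enrich.

Support for this approach comes from human data, so check it in mouse. For several factors, score recovery of their own GO processes against equally many unrelated, size-matched terms. Compare F1 with plain closest-gene assignment on identical peaks, using a paired Wilcoxon test.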